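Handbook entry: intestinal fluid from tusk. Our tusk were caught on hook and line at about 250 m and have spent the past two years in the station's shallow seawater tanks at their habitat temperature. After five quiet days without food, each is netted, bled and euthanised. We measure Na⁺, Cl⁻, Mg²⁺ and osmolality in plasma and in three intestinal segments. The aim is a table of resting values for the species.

1. Check how the fish reached the bench. Hauling from depth probably drives seawater into the gut, raising anterior Na⁺ and Cl⁻ and diluting Mg²⁺, which imitates absorption along the intestine. Newly landed fish therefore need recovery at habitat temperature. These tusk were hauled two years ago, so sample them directly.
2. Draw blood promptly after netting, because prolonged struggling can raise plasma osmolality.
3. Euthanise the fish, clamp the segment boundaries and drain each segment into its own tube, so that regional differences survive dissection. Note any food, since feeding alters the fluid.
4. Spin out the solids and treat all tubes alike, so that you compare dissolved ions on equal terms.
5. Compare gut and plasma osmolality within each fish as a routine quality check. They should be close at rest.
6. Test for segment differences with fish as a random effect, because three samples share each animal.
7. Enter the results as resting values and state the tank conditions, since values at the pressure of 250 m could differ.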